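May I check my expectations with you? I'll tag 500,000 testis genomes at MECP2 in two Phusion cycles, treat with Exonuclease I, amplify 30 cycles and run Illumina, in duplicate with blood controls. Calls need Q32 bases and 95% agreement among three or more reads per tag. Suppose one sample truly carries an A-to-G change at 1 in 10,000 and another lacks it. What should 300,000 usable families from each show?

The expected signal is 300,000 divided by 10,000, or 30 mutant families. Whether it stands out depends on how often a normal adenine comes to be read as guanine on its way through the protocol.

The template first sits through extraction, storage and denaturation near 98 °C, with no repair enzymes to protect it. Some cytosines deaminate and some guanines oxidise, but these lesions give C-to-T and G-to-T changes. Mimicking A-to-G requires adenine to deaminate to hypoxanthine, which is roughly tens of times slower than cytosine deamination. After a few minutes of heating, almost every adenine is still intact.

The molecule is then copied and tagged. An error here can pass to the whole family and survive the consensus filter. However, Phusion errs at roughly one in a million bases, with some variation by site. Damage and early copying together might give a background of roughly one per million to one per hundred thousand, and would have to approach one per ten thousand to rival the signal.

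Exonuclease I next removes spare primers, limiting retagging, while the double-stranded product survives to be amplified and read. The sequencer could miscall every read in a family, but Q32 means about six errors per 10,000 calls. Three independent errors would coincide in fewer than one in a billion families. Even a thousandfold excess from sequence context would contribute less than one false family. Later PCR errors usually produce mixed families, which fail the 95% rule.

The positive sample should therefore show about 30 A-to-G families, roughly 20 to 40 from counting variation, plus a small background. The negative should show zero to a few, similar to blood at the same position. The two samples should be clearly distinguishable.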